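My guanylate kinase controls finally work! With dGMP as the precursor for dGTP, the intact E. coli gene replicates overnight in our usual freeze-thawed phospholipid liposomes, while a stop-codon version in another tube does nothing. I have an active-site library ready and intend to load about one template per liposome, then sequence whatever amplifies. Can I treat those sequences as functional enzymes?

That hit list could include dead enzymes. Guanine nucleotides, although charged, can apparently leak from producers and drive replication next door, even with one template per liposome.

First remake the membrane with 30 mol% cholesterol, reducing the phospholipids proportionally. Encapsulate your two controls separately. After the last thaw, incubate each alone and in a 1:1 mixture, with DNase outside, and measure each template's amplification by qPCR. If the stop-codon gene gains more in company, it is being fed.

Cholesterol helps only partly and its optimum is unknown, so run your old membrane alongside and keep whichever enriches better with adequate DNA recovery.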